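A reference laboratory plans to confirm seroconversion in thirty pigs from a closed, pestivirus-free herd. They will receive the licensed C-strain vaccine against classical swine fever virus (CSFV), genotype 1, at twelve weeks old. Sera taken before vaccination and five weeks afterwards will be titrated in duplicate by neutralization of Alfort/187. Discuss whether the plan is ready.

Model answer. Using one test strain invites the question of whether the target could occur in a form that it recognises poorly. An antibody to a receptor's tag, for example, can detect the immature protein yet miss the mature one, for reasons unknown. Among pestiviruses, sheep infected with a CSFV-related ovine virus react weakly with Alfort/187 and may be mistyped as having border disease, so typing their sera requires genotype 2 strains.

Such failures need an antigenic mismatch large enough to hide the response. Here the exposure is a known genotype 1 vaccine, and Alfort/187 belongs to the same genotype. It is well established that pigs given C-strain develop antibodies that neutralize it readily.

The plan can run as written. Titrate each pair of sera together, with the usual reference sera and virus back-titration, and score seroconversion by the laboratory's normal threshold.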